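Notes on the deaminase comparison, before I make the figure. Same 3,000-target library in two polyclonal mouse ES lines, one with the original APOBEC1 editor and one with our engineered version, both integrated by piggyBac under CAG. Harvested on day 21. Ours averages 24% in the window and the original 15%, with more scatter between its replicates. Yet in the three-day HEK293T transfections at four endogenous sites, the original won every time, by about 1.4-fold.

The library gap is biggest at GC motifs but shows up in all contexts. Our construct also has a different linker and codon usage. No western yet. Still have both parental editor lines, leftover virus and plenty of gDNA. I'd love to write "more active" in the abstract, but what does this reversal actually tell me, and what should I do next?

My best bet is that day 21 understates the original editor. Edits are permanent, but if a constitutive editor slows growth, cells with little activity can overtake edited ones. By about three weeks, editing can fall and replicates diverge despite high coverage, which would fit the original's scatter. Ours may simply be better tolerated, though that needs testing in these ES lines.

Three days of transfection measures editing at high dose, while 21 days also rewards copy number and sustained expression. The original could be silenced, and our codons and linker could raise protein levels.

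The extra gain at GC suggests a real change in preference, since APOBEC1 disfavors that context, although saturation at easier motifs could mimic it. Four sites could also simply favor the original.

- I'll first check those four sites' motifs against matching library targets, and compare GC editing at similar TC efficiencies once I have a time course.
- I'll reinfect both lines in triplicate and collect DNA and protein on days 3, 6, 10, 14, 17, 21 and 27. Editing that peaks and then falls would implicate selection, while silencing alone would give a plateau. For the figure, I'll pool reads within each replicate over days when both lines are near their peak and replicates agree, provisionally days 10 to 17.
- I'll run a Cas9 western on both parental lines and measure editor copy number by ddPCR in parental and day-21 gDNA. Less original protein points to dose, and falling copies to counterselection.
- If ours still looks better, I'll compare the deaminases with matched linker and codon optimization across a dose range in both cell types.

For now, the abstract can say "higher average editing at day 21 in a mouse ES library, particularly at GC motifs."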